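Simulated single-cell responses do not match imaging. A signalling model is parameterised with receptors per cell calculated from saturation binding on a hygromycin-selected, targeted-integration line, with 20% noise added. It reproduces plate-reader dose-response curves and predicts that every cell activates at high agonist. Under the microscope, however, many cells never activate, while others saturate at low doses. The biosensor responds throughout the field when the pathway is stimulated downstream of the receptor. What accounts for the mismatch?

Most likely, receptor expression varies between cells far more than the model allows. Saturation binding gives only a population mean, and 20% noise makes every cell nearly average. If the culture really contains negative or low cells alongside high expressers, the former never activate and the latter saturate early through receptor reserve. A plate reader averages them, so fitting its curves does not test the distribution. The downstream control largely clears the biosensor and points to the receptor or its coupling.

Targeted integration does not guarantee uniform expression. Some receptors give one tight peak, while others range from undetectable to very high within a pool. In Flp-In type systems, hygromycin resistance and the receptor use separate promoters, so the receptor's CMV promoter can silence while cells remain resistant. Additional random integrations, or uneven induction in an inducible line, can widen the spread. Less likely causes are variable surface delivery or G protein coupling.

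The quickest test is flow cytometry on chilled live cells with an antibody to an extracellular epitope or a fluorescent antagonist, using parental cells as the negative control. Look for a negative fraction and a broad positive population. Better still, label receptors in the field you imaged and match expression to response cell by cell, allowing for agonist-induced internalisation. Nonresponders with only intracellular receptor suggest a trafficking problem, while normal surface levels suggest coupling.

Then replace the noise term with the measured distribution, scaled so that its overall mean matches the binding result. Resample the background-corrected intensities, or use a near-zero fraction plus a log-normal if that fits. If 40% of cells are negative, for example, the remainder carry about 1.7 times that mean. Until you have data, the shape is unknown, so hold the mean fixed and compare your narrow case with trial mixtures, say 0 to 50% negatives and a CV of 35 to 150% among the rest. Simulate individual cells and average their outputs before refitting, because the old coupling parameters may have absorbed the error. Validate against the fraction responding at each dose.

If you need a uniform population, sort, reclone or check whether an early passage is tighter. Remeasure Bmax and the distribution afterwards, and recheck periodically, since expression can drift. Run binding, flow and imaging on the same passage.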